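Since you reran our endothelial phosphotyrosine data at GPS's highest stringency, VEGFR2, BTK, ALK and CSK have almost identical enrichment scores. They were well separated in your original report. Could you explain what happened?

Most likely, the stricter cutoff left those four kinases with nearly the same set of predicted substrates. In GPS 5.0, tyrosine kinase sets tend to overlap more as the false-positive rate tightens from 15% to 4%, even between distantly related kinases. Raising the threshold removes weaker matches, which may have been what distinguished the four, and can leave mostly sites that score well for many kinases. These may be well-studied sites favoured by training, though that is unproven. Enrichment calculated from the same sites will give the same answer. I'd need to compare the substrate lists to confirm that.

The quickest check is to count each kinase's sites at 15%, 9% and 4% and calculate their pairwise Jaccard overlap (intersection over union). At about 0.5 or more, the four scores largely represent one signal and should be reported as a group. If removing the sites assigned to the most kinases lowers the overlap, that points to a common core. If the lists are different but tiny, say under five to ten sites, the second possibility is that there are too few to separate the scores, particularly with a test based on counts. If they remain large and distinct, we should check our rerun for a changed background or a processing error. Also check which column you're comparing, because adjusted p-values often tie after Benjamini-Hochberg correction even when the underlying scores differ.

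I wouldn't read this as evidence that all four are equally active. VEGFR2 and CSK are plausible in endothelial cells, whereas BTK and ALK are usually barely expressed there. A BTK prediction could instead reflect its endothelial relative BMX or Src family activity. Equally, the original separation may have depended on weaker predictions, so it needs independent support.

For the next pass, I'd use the threshold with the least overlap and adequate coverage, probably low stringency, restrict it to kinases expressed in your cells, require at least five sites each, and show the stringent run as a sensitivity check. Then look at direct readouts in your data, such as VEGFR2 Y1175 and Y1054/Y1059, and SRC Y530 for CSK, using human numbering. If those weren't detected, a VEGFR2 pY1175 blot with and without a VEGFR2 inhibitor is the simplest way to test that assignment.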